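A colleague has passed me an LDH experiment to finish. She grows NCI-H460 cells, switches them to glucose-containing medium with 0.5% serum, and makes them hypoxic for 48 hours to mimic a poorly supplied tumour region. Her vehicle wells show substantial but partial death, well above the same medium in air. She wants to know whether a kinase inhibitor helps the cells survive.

The essential step is to compare inhibitor with vehicle in the same medium at both oxygen levels. That will separate protection against hypoxia from any effect on survival in low serum alone.

I did pause at the 0.5%. In dividing neuroblastoma cells with glucose available, serum withdrawal can remove most hypoxic injury, seemingly because less ATP goes into building proteins. With those cells I would keep full serum. But NCI-H460 is a non-neuronal lung cancer line in which cutting serum increases hypoxic death, and her vehicle wells already show the damage we need. Her medium stays.

Here is how I'll finish the work:

1. I'll seed equal numbers of cells for vehicle and each inhibitor concentration, with extra wells for total lysis.
2. I'll equilibrate her medium overnight in the hypoxic gas, keeping a second portion in the ordinary incubator.
3. Just before exposure, I'll change the medium and add the treatments, matching the solvent concentration throughout. Cell-free wells will get the same solutions.
4. After 48 hours, I'll add Triton to the extra wells. Every condition needs its own maximum because the inhibitor could alter growth.
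5. I'll read LDH and convert it to percent release with 100 × (sample − blank)/(maximum − blank).
6. For each treatment, I'll subtract normoxic release from hypoxic release, then compare that excess with the vehicle value across independent experiments. I'll inspect the normoxic values too, so toxicity doesn't pass for rescue.

Responses to serum vary between labs using different cells, and the reason is untested, so I would check with and without it before moving to another line. Here I only need to confirm that each repeat still gives partial injury. If the inhibitor consistently reduces it, I'll report protection in her model.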